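A blank result may mean only that the route from an event to its signal is broken.

In mice whose usual pathway is blocked, labelled nicotinic acid can boost the coenzyme NAD+ while leaving it unlabelled, probably because the labelled ring is exchanged in transit. Anyone counting only labelled product sees no boost.

In yeast tests that turn protein binding into growth, a real pair can yield no colonies, probably because the cell destroys one partner before enough accumulates. Each method has an unstated demand: that the label stay on, or that the protein last.

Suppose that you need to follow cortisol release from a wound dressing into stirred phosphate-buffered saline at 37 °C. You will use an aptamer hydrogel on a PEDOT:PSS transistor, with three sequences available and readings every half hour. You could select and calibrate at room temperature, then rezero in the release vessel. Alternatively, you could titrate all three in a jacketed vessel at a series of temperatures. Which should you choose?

Our sensor's unstated demand, with a neutral target, is probably that binding reshape the DNA. Where it doesn't, a good aptamer is missed, like the unlabelled coenzyme or the short-lived protein. Here, though, temperature can invert the signal as well as erase it, so a room-temperature curve could make rising cortisol appear to fall. Rezeroing cures neither fault. Use the jacketed vessel.

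1. Test each sequence and a nonbinding strand at 18, 21, 25, 30, 35 and 37 °C, in triplicate.
2. Stabilize each baseline, then add ascending concentrations about 15 minutes apart.
3. Record signed changes, comparing amplitudes on the same device.
4. Select a sequence with a clear dose response at 37 °C, in either direction.
5. Calculate release below saturation, using only that device's 37 °C calibration.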